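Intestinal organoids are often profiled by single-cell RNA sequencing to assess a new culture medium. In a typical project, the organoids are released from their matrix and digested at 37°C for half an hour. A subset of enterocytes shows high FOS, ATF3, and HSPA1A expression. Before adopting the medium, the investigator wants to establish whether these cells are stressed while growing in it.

The usual first move is to repeat the digest on ice and accept whatever persists as native. However, chilled cells can still induce heat shock genes, along with cold-specific genes, so equal abundance leaves the origin unresolved. Evidence for this comes from one system. Check your own material as follows, replicating every protocol.

1. Add 10 mM 4-thiouridine to the dissociation buffers for about 30 minutes, protected from light. This high dose is unsuitable for long incubations.
2. Run an unlabeled digest to measure background conversions. Reduce the dose if labeling changes expression.
3. Label intact organoids for the same time and homogenize them directly. This control distinguishes induction from ordinary rapid turnover.
4. Alkylate extracted RNA with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate for 15 minutes at 50°C. For single cells, fix in 80% methanol and add 10 mM iodoacetamide overnight at room temperature. Quench with DTT before making libraries.
5. Count T-to-C conversions at base quality 20 or higher. In bulk data, exclude positions with over 25% mismatches or fewer than ten reads, since genetic variants resemble labeling.
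6. Divide each gene's conversions by its total reference T bases sequenced. Flag rates at least five standard deviations above the mean across genes.
7. Compare flagged genes with both controls. High labeling only during dissociation indicates induction, whereas similar labeling in intact organoids suggests ongoing synthesis in culture.
8. Remove single-cell molecules with at least two conversions, rebuild the counts, and recluster without changing settings. Vary the cutoff to check stability.

If the subset disappears and its markers were induced by digestion, it is no evidence against the medium. Regressing out a standard stress list cannot make this distinction and could erase a real effect of culture. Labeling is incomplete, however, and it does not reveal earlier handling stress, RNA degradation, or selective cell loss.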